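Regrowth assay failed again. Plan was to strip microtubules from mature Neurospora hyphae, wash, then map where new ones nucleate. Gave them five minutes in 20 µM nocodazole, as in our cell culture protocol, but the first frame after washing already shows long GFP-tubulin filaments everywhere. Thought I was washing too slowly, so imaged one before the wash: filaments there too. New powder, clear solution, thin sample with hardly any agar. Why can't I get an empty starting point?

Most likely the microtubules never depolymerized. Your pre-wash image rules out slow washing, and five minutes in 20 µM nocodazole is a mammalian recipe that can do little in filamentous fungi. Rapid clearing can take hundreds of micromolar in Podospora, though that may not hold in Neurospora, so check against your GFP-tubulin. I'd titrate nocodazole upward and try benomyl or carbendazim alongside.

These are the causes I'd consider, in order:

1. The drug is too weak or the exposure too short. Try nocodazole in roughly twofold steps from 30 to 350 µM. Use a 33 mM (10 mg/mL) DMSO stock, so the top dose is 10.5 µL per mL, dilute just before use and check for crystals. Try benomyl at 2.5 and 10 µg/mL from a fresh DMSO stock, keeping DMSO to about 1% or less for both drugs. Image at 5, 15, 30 and 60 minutes with drug still in the mount, beside a matched solvent control. Use the mildest treatment that leaves diffuse fluorescence throughout a z-stack.
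2. Stable bundles are outlasting the other microtubules. If filaments thin out but a few persist, add 20 to 30 minutes on ice in the drug, then warm up with drug still present to check that they stay gone.
3. The strain is resistant. Check its background for a benomyl-resistant Bml (beta-tubulin) allele, including in the GFP construct. Plate it beside wild type on about 1 µg/mL benomyl. If only yours grows well, change strains.

The dose series and time course are the quickest way to separate these: clearing points to the old treatment, a few survivors to stable bundles, and no change to resistance. Judge by the filaments, because hyphae can stop growing with microtubules still present. Bright dots at spindle pole bodies may remain, which is fine, but leftover fragments will seed regrowth and masquerade as nucleation sites.

Once you have an empty start, wash on the microscope in a flow chamber, with several volumes of warm medium and acquisition already running. Regrowth can begin within a minute or so, so take a pre-wash stack of the same hypha and then image every few seconds. Check that the hyphae resume growth, since high doses can be toxic. If either drug washes out too slowly, lower the dose and rely more on cold, releasing with warm medium. A nuclear marker will help you distinguish spindle pole nucleation from other sites.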